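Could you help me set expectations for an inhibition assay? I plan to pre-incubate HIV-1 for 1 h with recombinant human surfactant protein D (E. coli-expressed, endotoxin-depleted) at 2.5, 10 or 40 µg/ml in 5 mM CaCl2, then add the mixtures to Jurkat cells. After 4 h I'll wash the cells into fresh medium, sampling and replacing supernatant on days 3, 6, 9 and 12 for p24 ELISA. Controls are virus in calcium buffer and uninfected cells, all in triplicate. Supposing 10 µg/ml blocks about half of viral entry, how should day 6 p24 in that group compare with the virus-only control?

Let's start with the cells just after the wash. If entry is halved, we have about half as many infected cells. Free SP-D is now gone, so both cultures should spread infection at the same rate. Multiplying two starting numbers by the same factor preserves their ratio, so removing the inhibitor doesn't itself let the treated culture catch up. Identical medium changes preserve that ratio too.

What could close the gap is the control running out of target cells. If infection doubles roughly every day or two, halving the input buys only a day or two of delay. We would need the control to be levelling off by day 6 to lose the difference, which is possible with a heavy inoculum but less likely with a modest one. Leftover input p24 could also blur things, but after washing and the day 3 change it should be small beside new production.

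So we expect day 6 p24 at 10 µg/ml to be roughly half the virus-only value, with samples diluted into the ELISA's linear range. We can confirm from the time course that the control was still climbing. Convergence by days 9–12 would be entirely consistent with the initial block.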